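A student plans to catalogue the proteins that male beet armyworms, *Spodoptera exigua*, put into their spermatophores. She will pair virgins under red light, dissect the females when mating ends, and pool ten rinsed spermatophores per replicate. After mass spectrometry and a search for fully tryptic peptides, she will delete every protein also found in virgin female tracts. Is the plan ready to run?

Start with the deletion, which tries to undo on paper a mixing that happened in the sample. Whenever two sources can make the same component, subtracting one source's list removes real contributions from the other. The student would lose proteins that both sexes make. Yet keeping everything would admit an unknown amount of female material, so she needs a different way of collecting.

It seems that only a finished mating could give a finished spermatophore, but in this moth the male completes it even after his partner has gone. The student should time the start of coupling, ease the pair apart at five minutes, and leave him alive in a clean container. A few pilot pairs will establish how long to wait. She should collect only complete, undamaged specimens, snap-freeze them after a short, consistent delay, and extract with protease inhibitors. Natural spermatophores and virgin tracts of both sexes remain useful for checking the list.

Her search must change too. Cleavage occurs even in externally formed spermatophores, pointing to the male's own proteases, so she should allow semi-tryptic peptides.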